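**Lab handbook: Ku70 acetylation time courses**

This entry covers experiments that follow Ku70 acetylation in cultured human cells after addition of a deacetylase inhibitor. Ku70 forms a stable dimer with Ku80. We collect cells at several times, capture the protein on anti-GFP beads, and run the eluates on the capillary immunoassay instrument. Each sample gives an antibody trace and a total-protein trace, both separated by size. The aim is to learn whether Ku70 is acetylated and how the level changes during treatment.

An acetyl-lysine peak reports on the protein as it existed in the cell, including any effect of its tag. A terminal tag can suppress acetylation, so capturing Ku70-GFP could give a flat time course even if native Ku70 responds. A sensitive instrument cannot recover a modification that was never added.

1. **Tag Ku80 and leave Ku70 untagged.** This choice matters most, because it lets you recover Ku70 with its natural ends. Healthy cells, normal dimer formation and a small epitope do not establish that tagged Ku70 is safe.
2. **Check the bait.** Ku80-GFP must recover plenty of Ku70 and migrate well away from it, or their signals will mix.
3. **Use native washes.** Confirm that Ku70 stays bound, since only its partner holds it on the beads.
4. **Split each eluate between total-protein and antibody runs.** You need both measurements from the same material. Inspect the actual separation, because apparent sizes can differ from predicted masses.
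5. **Confirm the Ku70 peak.** Use mass spectrometry on the corresponding gel band, supported by a Ku70 antibody run, because other proteins can copurify.
6. **Read that peak with two independent anti-acetyl-lysine antibodies if possible.** They recognize different sites.
7. **Divide Ku70's acetyl-lysine area by its total-protein area at each time.** This keeps changes in recovery from looking like changes in acetylation. A blank Ku80-GFP peak is inconclusive, since that subunit carries the tag.

This precaution rests on unquantified blots of one yeast septin, Shs1. The mechanism is unknown, N-terminal tags are untested, and Ku70 may tolerate a fusion. Before using any tagged Ku70, including plasmid-borne mutants, compare the tagged wild type's normalized signal with the untagged protein's. The tag on Ku80 could also have effects, which you can check by capturing Ku70 from unmodified cells with an antibody against the native protein.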